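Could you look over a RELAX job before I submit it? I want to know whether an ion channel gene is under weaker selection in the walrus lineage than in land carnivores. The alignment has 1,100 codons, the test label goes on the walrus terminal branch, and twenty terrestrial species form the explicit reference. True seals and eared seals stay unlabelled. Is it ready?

With a pinniped test, I first ask whether one estimate is being made to cover groups that might behave differently. Opposing changes can then cancel, or the stronger can speak for all. In RELAX, one seal family can produce significant intensification for the whole clade while another is significantly relaxed, which is why clade-wide claims need separate family tests.

That requires at least two lineages sharing the fitted K. Your test set holds one branch, and your question concerns that same branch. The other pinnipeds enter neither the test set nor the reference, so there are no subclades to separate.

Submit it as planned. Read a significant K below 1 as relaxation along the walrus lineage, and a nonsignificant result as inconclusive, since one branch gives limited power.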